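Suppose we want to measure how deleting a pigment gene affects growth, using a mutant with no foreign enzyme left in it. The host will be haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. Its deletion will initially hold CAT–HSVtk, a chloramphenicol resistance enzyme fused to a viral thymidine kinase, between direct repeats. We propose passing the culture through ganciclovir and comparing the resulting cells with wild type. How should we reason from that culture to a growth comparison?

The detail that matters is the pairing of Ha1 with CAT–HSVtk, whose growth ganciclovir only slightly slows, even at 2 mg/mL.

Let f be the small fraction of cells that have lost the cassette by recombination. If those cells multiply by a factor A during treatment and carriers by a factor B, then, ignoring further excision, the marker-free share becomes fA / [fA + (1 − f)B].

With ganciclovir, B is not far below A, so that share stays small and your growth curves would describe carriers. You need B near zero. In this strain, 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) kills most carriers within a week while sparing wild type.

Add that dose to chloramphenicol-free MA medium, pH 2.0, and inoculate at OD750 0.2. Incubate unshaken at 42 °C with 2% CO₂ and continuous light. Because f is small, the culture can look dead before outgrowth at about three weeks. Because B need not be exactly zero, isolate clones and verify excision by PCR before measuring growth.

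A student asks, "What stops ganciclovir from working, and would knowing change the plan?"

The cause is unsettled, and could lie in the host, the construct or the culture conditions. The plan depends only on which drug kills carriers in this system, so proceed with 5-FdU.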